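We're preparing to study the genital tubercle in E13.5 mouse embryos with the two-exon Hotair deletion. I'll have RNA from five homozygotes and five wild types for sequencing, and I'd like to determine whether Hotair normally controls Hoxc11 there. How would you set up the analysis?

Start with the DNA between the genes. This deletion extends an opposite-strand RNA as far as Hoxc11, although that gene faces away from Hotair, and gene totals hide the extension.

Match staging, dissection and linked background, then make stranded libraries. Plot unique coverage across Hoxc11, Hoxc12 and everything between in both genotypes. Compare retained windows beside the breakpoints, and confirm continuity with strand-specific RT-PCR. If the extension reaches Hoxc11 in your tissue, treat it as a possible cause of any change, and write that change up as the allele's effect.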